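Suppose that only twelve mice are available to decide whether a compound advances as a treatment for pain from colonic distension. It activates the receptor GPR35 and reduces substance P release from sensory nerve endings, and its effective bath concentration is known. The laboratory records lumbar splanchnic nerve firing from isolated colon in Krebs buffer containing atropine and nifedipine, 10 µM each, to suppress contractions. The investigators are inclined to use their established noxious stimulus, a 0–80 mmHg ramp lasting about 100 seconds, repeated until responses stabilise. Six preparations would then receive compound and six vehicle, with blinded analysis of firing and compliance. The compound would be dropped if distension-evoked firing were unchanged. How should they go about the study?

A negative result would end this compound, so would the preparation necessarily respond if the compound worked? Its known action is to reduce substance P release. The peptide must therefore be released, reach its receptors and contribute to firing before there is anything to inhibit.

Does a pressure ramp ensure that? Stretch opens mechanosensitive channels in the endings directly, producing spikes without any peptide step. Substance P mainly amplifies this response. In healthy colon its contribution may be small even at 80 mmHg, and repeating ramps until they stabilise could reduce it further through depletion, washout and receptor desensitisation. If it supplied a tenth of the firing and the compound halved that, the fall would be five percent. Six preparations per group can reliably detect only differences approaching two standard deviations, so a useful drug could look inert.

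Are the bath additives the larger problem? They remove firing secondary to contraction, and nifedipine could trim calcium-dependent release. But calcium also enters through N-type channels and TRPA1, and substance P can act on afferents without muscle movement. Removing the blockers would add contraction noise, so I would keep them. Could a softer wall masquerade as analgesia? Compliance is being measured, which covers that. Poor dosing also seems unlikely, given a known effective bath concentration.

How can release be made to matter without more mice? Activating TRPA1 admits calcium into these endings, releases substance P and sensitises them to distension. That provides a pain-relevant response on which the compound has a fair chance to act.

I think a false negative is a substantial risk with the ramp alone. They should keep the blinded six-versus-six design, stabilise responses, add compound or vehicle and record a ramp, then apply a TRPA1 agonist and distend again. The deciding measure should be the increase in firing within each preparation. They should drop the compound only if vehicle preparations clearly sensitise and it reduces neither that sensitisation nor the ordinary response.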